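Remove a barrier to foreign DNA, a bacterial geneticist expects, and more plasmid will get in. Yet deleting a whole restriction–modification system can turn on a dormant nuclease that attacks methylated plasmids. Transformation barely improves, disguising the original barrier's strength.

Parasitologists can likewise underrate fosmidomycin, which shuts down isoprenoid production in malaria parasites, because lipid borrowed from plasma helps them keep growing. In both cases, a stand-in masks a real loss.

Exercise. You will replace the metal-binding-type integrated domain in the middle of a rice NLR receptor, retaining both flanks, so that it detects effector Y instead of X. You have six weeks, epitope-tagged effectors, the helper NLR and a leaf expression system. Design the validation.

Solution. The swap corresponds to the deletion or drug, and a co-immunoprecipitation band to continued DNA exclusion or growth. The possible stand-in is the retained receptor. Through it, X can still come down without detectable binding to the new domain or any response, falsely suggesting that the chimera recognises both effectors. Unlike the dormant nuclease, this route can be exposed by deleting more.

From the first experiment, include a receptor with its flanks joined and no integrated domain. Compare it with wild type and chimera against X and Y, and measure purified-domain binding by calorimetry. Score cell death with the helper, alongside no-helper and no-effector controls. Declare a switch if Y activates the chimera and X does not, and attribute an X band that survives deletion to association elsewhere.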